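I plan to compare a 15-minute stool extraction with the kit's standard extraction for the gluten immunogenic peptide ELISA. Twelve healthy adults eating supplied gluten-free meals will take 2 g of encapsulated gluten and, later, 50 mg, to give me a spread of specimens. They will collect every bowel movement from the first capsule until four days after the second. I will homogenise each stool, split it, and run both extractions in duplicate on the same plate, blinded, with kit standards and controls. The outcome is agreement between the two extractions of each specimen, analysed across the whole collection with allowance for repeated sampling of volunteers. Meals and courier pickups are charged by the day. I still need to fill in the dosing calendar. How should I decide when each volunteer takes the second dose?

Each comparison is between two portions of one homogenised stool. Whatever peptide is left from the 2 g dose when the 50 mg arrives will be in both portions, so carryover cannot in itself make the extractions disagree. I would need a washout to attribute peptide to a particular dose or to estimate detection after 50 mg, but I am doing neither.

Could residual peptide behave differently? Late stools may be drier, or contain more degraded fragments, and the short extraction might recover those less well. But that would be a real weakness of the method, which I want the collection to reveal. Sharing a plate removes between-plate variation from each pair, and the analysis already allows for repeated specimens from one person. Neither calls for a longer gap.

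What timing does affect is the spread of concentrations and the bill. Waiting for confirmed negatives would mean paying for meals and couriers while collecting stools that are mostly below quantification by both methods. A few are useful, but more say little about quantitative agreement. It would also require running assays during collection and rescheduling people individually.

Going too short has a cost as well. With the second dose on the next day, both could end up in the same stools, and collection would stop five days after the 2 g, possibly before slow volunteers reach low concentrations. I expect the highest values over roughly the first three days, followed by a decline. Giving 50 mg as that decline gets under way should extend the run of low and middling specimens, and overlap is fine. Even if the small dose adds little, the tail of the large one should supply some.

I'll book the second dose for 72 hours after the first for everyone, with no washout or negative test required, making seven days of collection. I am sure the overlap doesn't invalidate the paired comparison. I am only moderately sure that three days gives the best spread for the money, but being a day out should merely shift the mix of concentrations.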